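When an agent cannot reach its target, the target looks resistant or absent. Consider bacteria growing in tubing implanted under rodent skin. Host tissue blocks the ends, and an effective antibiotic can appear inactive, probably because little gets in. Investigators therefore slit the tubing before use.

Or consider faint gene expression in a mouse embryo's jaw. Staining the embryo whole can miss it, even when the ribs stain, possibly because the jaw admits probe poorly. Frozen sections reveal it. In both examples, changing the preparation changes the answer.

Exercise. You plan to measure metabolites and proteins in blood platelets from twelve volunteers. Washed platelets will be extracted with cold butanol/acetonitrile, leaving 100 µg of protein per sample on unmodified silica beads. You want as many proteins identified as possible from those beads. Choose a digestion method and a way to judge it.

Solution. The substrate is an insoluble mass, so its interior may escape treatment. Trypsin stands in for the antibiotic and the aggregate for the blockage, which would make the protein list too short. Well-cut peptides, like stained ribs, vouch only for the accessible part.

The analogies supply no recipe, and the barrier is unproven. What is known is that, for cultured cells, rapid trypsin at 60 °C identifies about a quarter more proteins than standard trypsin overnight at room temperature, which still wins on missed cleavages. Suspend the beads in 100 µL of rapid buffer with 5 mM TCEP and 20 mM chloroacetamide. Add 10 µg of heat-stable trypsin and shake at 60 °C for 40 minutes. Check this against overnight digestion on pooled platelets, four replicates each, ranking by identifications, coverage and reproducibility.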